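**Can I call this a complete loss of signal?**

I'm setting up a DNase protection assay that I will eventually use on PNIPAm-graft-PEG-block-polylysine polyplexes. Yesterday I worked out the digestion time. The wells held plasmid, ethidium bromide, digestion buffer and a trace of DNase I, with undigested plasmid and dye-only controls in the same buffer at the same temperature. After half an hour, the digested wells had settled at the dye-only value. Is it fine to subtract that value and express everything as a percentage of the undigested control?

Yes, that is the right calculation for this plate. Use 100 × (S − B)/(D − B), with S for the digest, B for dye only and D for undigested plasmid, taking all three from the same time point.

The reason to distrust a dye-only blank would be something in the samples that dims the dye and is missing from the blank. The copolymer you mention can do that, by something like a quarter on limited evidence, so that a well still containing accessible DNA reads no higher than dye alone. But yesterday's wells contained no copolymer, and your controls shared their buffer and temperature. Your blank represents their background, and there is no polymer effect to correct.

You can therefore say that the DNA-dependent fluorescence fell to background within half an hour, and use that to choose your digestion time. When you move on to polyplexes, add DNA-free wells with dye at each polymer concentration and subtract those from the corresponding samples. The present data can be analysed as they are.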